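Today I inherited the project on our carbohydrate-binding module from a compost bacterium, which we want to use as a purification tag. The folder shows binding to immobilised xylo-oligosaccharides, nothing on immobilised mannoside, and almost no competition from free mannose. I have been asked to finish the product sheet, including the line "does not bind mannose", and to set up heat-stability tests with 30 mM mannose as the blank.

What would I have seen if mannose did bind? At the xylo-oligosaccharide site, it would have competed. At another site that tolerates a linker, the mannoside should have given a signal. But at another site that buries the anomeric hydroxyl, I would get exactly this folder, even with affinity equal to the main ligand's. Lectins can have such pockets. I have no idea how likely one is here, so I need a direct measurement in solution.

I'll book the isothermal titration calorimeter for mannose, a soluble xylo-oligosaccharide and two other possible blanks. I'll begin at 50 µM protein, with twenty 2 µL shots of 20–50 mM sugar dissolved in the dialysis buffer. Each needs a protein-free run to subtract. I'll then adjust concentrations so that each ends severalfold past its dissociation constant, Kd.

Weak binding will put c = n[protein]/Kd below 1, so I shouldn't trust a fitted stoichiometry. I'll hold n at one, two and three and check that Kd stays put.

Next I'll scale every IC50 and Kd to the xylo-oligosaccharide's. Agreement within a few fold would fit one shared site. If mannose competes far worse than its Kd predicts, I'll repeat its titration with saturating xylo-oligosaccharide in cell and syringe alike. Binding that remains would support an independent site, and that is quicker than getting a structure.

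The blank depends on occupancy, which here is 30/(Kd + 30) with Kd in mM. Even a feeble Kd of 30 mM would fill half the sites. I want a flat trace at two temperatures, since one could just mean little binding heat.

If I can't get instrument time, I'll run melting curves over concentration ranges of several unrelated sugars against buffer before subtracting any. A blank that binds would presumably make the real stabilisation look too small.

For now, the sheet will say that the tethered mannoside was not bound and mannose competed poorly, with its solution affinity undetermined. That would suffice if we only cared about the xylo-oligosaccharide site. Whatever I find, I won't call mannose a natural ligand on this evidence.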